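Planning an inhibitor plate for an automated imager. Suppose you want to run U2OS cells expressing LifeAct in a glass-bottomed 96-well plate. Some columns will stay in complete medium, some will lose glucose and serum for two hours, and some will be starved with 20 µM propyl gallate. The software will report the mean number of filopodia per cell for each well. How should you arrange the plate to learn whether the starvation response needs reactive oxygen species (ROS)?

The weak point is that propyl gallate is the only antioxidant on the plate. At 20 µM it gives starved U2OS cells more filopodia than starvation alone, without making them longer. Those wells would appear to rule out ROS, although the response depends on H₂O₂. Extra replicates would only make the wrong conclusion more convincing.

Give those columns to catalase, at 60 µg/mL in the starvation medium. Fill another starved column with the same amount of heat-inactivated catalase to account for added protein. Treat a separate fed column with 0.2 mM H₂O₂ for two hours, and keep one starved column for glucose add-back, which separates glucose loss from serum loss.

Rinse all wells to be starved twice with PBS, then add glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Image at two hours, and export number and length separately.

Expect active catalase to lower counts strongly and peroxide to raise them in fed wells. Set the software's main comparison to starved wells with and without catalase.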